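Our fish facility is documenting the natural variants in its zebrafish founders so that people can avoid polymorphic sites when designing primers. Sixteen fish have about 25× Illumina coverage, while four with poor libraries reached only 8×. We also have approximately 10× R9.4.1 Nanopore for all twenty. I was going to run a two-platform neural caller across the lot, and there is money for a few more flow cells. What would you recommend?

Split the fish by short-read depth. Give the four at 8× to the two-platform caller, since even modest Nanopore coverage helps when Illumina is below about 15×. Call the other sixteen from Illumina only.

Those sixteen already have clear evidence at most sites. A thin layer of error-prone reads adds doubtful candidates and competing indel alleles in simple repeats, and training on that mixture does not ensure the caller will disregard them. You could easily double your mistakes, particularly for indels.

Spend the money on Nanopore only if you can bring selected fish towards 30× and need better SNPs or calls in closely duplicated genes. A small top-up is unlikely to pay, and genome-wide indels may remain worse even after a large one.

Treat these depths as provisional, since they derive from human sequencing and other groups have had varying results. Find a fish with trusted genotypes that was not used for training, and subsample it to both of your coverage patterns. Generate calls from each platform and from the pair, then compute (1 − joint F1)/(1 − better solo F1) separately for SNPs and indels. Values below one favour combining. Repeat the check if your new flow cells use a different chemistry.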